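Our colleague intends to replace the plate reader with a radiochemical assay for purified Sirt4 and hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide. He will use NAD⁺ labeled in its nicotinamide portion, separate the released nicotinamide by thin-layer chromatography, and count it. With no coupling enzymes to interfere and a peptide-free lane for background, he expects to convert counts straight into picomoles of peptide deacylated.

Measure the deacylated peptide itself by LC-MS, against standards, before converting any counts. The radiolabel offers a new way to detect nicotinamide, but it still reports only on NAD⁺ cleavage. For Sirt4 with HMG-CPS1, nicotinamide release in the coupled assay is two- to threefold the deacylation determined by MS, and changing detectors cannot be assumed to close that gap. A peptide-free lane cannot capture an excess that requires the HMG peptide.

He should prepare parallel reactions with unlabeled NAD⁺ at the same total concentration, keeping everything else identical. At 0 and 60 minutes, he should quench portions 1:1 with 0.5% trifluoroacetic acid. Calibrating both substrate and product, and checking that their changes balance, will guard against MS undercounting through unequal ionization. He should also take acetyl-CPS1 through both procedures. Its nicotinamide release matches its deacetylation, so it tests whether the new assay and LC-MS line up.

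He should report the counts as picomoles of nicotinamide and take picomoles deacylated from the calibrated peptide measurement.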